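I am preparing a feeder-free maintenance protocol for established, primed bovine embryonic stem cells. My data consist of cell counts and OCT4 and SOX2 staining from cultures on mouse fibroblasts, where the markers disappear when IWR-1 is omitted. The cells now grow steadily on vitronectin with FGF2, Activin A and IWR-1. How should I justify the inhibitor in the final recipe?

Marker staining reflects all the signals reaching a cell, including those from its neighbors. Feeders probably contribute WNT, which IWR-1 counters, so your data may describe a need that left with the fibroblasts. On vitronectin with FGF2 and Activin A, bovine cells can remain positive for OCT4 and SOX2 through at least four inhibitor-free passages unless WNT is stimulated.

Take at least two adapted lines, hold both growth factors at 20 ng/mL, and stain these arms after four to five passages:

1. Give 2.5 µM IWR-1 as the reference.
2. Omit it, expecting the markers to persist.
3. Replace it with 3 µM CHIR99021 to activate WNT, expecting marker loss.
4. Combine the compounds, expecting protection.

Run withdrawal on feeders in parallel to confirm the original effect. The second arm answers your question, while the last two establish that the pathway and inhibitor still work.

Laboratories do not all agree, so verify this in your lines and retain IWR-1 if the second arm deteriorates. Before deleting it for good, confirm extended stability, karyotype and differentiation capacity.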